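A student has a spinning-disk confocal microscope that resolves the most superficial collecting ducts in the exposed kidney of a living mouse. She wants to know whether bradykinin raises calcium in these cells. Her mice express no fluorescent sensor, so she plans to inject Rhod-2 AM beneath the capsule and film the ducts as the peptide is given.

Subcapsular Rhod-2 AM labels proximal tubules but hardly any collecting duct cells, whichever microscope is used.

**Would an anion transport inhibitor help?** No. Sulfinpyrazone does not restore labelling, which suggests, without proving, that access is the obstacle.

**How should she load the ducts?** She should micropuncture a distal tubule or adjacent interstitium, slowly infuse dye, starting around 100–200 µM, and confirm cytoplasmic staining half an hour later.

**Would a threefold spike prove that bradykinin acts?** No. Free-flowing ducts can produce such spikes untreated. She must compare equally long periods before and after dosing, alongside vehicle controls.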